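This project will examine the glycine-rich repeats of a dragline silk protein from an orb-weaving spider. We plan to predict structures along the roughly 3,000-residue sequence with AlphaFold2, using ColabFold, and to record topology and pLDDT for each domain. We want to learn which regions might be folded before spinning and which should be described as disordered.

We will check alignment depth before calling any repeat disordered. In the N-terminal and first repeat domains of Bombyx mori fibroin heavy chain, MMseqs2 leaves the repeats almost unaligned and the prediction is coil. Jackhmmer finds hundreds of times more sequences and gives a consistent, low-confidence fold. That makes it the best bet for poorly covered spider repeats, but we will check that the benefit carries over.

1. We will divide the protein into fragments below 1,000 residues, with domains intact and repeats unmasked.
2. We will search one repeat-containing fragment with both MMseqs2 and Jackhmmer. Jackhmmer hits from UniRef90, small BFD and MGnify will be merged and filtered at 50% minimum query coverage and 20% minimum identity.
3. We will count non-gap sequences at every position. If a short flanking domain loses its homologues, we will first try a lower coverage threshold.
4. Each alignment will receive the same workable settings of five models, eight ensemble passes and Amber relaxation. Ensemble passes resample the alignment and are distinct from recycles.
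5. We will compare depth and pLDDT per residue. A fold that emerges with depth is alignment-dependent, while coil under deep coverage needs another explanation, such as real disorder. Repeats that stay nearly uncovered have uninformative predictions. Because the databases also differ, we will not credit any gain to the program alone.
6. We will process the remaining fragments with Jackhmmer where it improves coverage, retaining MMseqs2 where coverage is already deep, and compare topology across models, independent runs and repeat domains.
7. We will report the search, depth, pLDDT and any alignment dependence for each domain.

Neither agreement nor depth establishes accuracy, since hits may share only composition. Any recurring fold will go forward as a hypothesis, without reliance on atomic detail, for testing against diffraction, NMR chemical shifts, NOE contacts and electron microscopy dimensions in the pre-spinning state.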